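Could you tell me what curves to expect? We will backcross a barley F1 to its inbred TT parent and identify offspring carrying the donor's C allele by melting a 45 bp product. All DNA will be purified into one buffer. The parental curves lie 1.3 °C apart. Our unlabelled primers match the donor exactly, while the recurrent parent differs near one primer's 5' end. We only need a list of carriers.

The usual concern is that variable salt shifts the curves, but purification into a common buffer takes care of that. More interesting is that two templates will be copied together with unequal fits, which can leave the poorer fit underrepresented. Even a 5' mismatch can draw a heterozygote's curve toward the matched allele's homozygote, probably because that allele starts amplifying sooner.

That may well happen here, but consider its direction. Your offspring can only be TT or CT, and the favoured allele is C. Any skew moves carriers toward CC, which is well separated from TT and cannot arise in this cross.

Expect about half to melt like the recurrent parent. The others may look like ordinary heterozygotes or lean toward the donor. Use the assay as it stands, and list that second group as carriers.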